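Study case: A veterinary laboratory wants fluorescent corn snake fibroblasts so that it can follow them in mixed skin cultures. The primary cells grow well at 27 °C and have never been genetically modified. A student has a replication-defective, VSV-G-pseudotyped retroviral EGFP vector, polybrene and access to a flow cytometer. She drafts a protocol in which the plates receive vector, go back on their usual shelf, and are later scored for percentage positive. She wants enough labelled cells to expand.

Choose the infection temperature separately from the growth temperature: try one night at 37 °C, then resume culture at 27 °C.

**Question 1. Why is the student's draft likely to label few cells?**

It suits the cells but leaves a mammalian vector working about ten degrees below its normal temperature. Sluggish enzymes such as integrase are a plausible but unproven cause of the poor delivery. Brief warming can improve delivery without committing the cells to lasting heat. She should therefore address temperature before concentrating the vector or increasing polybrene.

**Question 2. What should she do at the bench?**

She should grow the cells at 27 °C until they are about 40% confluent in six-well plates. At biosafety level 2, she adds 2 mL per well of filtered supernatant and complete medium in equal volumes, containing 4–8 µg/mL polybrene. The plates spend 12–20 hours, typically 16, at 37 °C with humidity and 5% CO₂. She then removes the inoculum, adds 2 mL of new medium and restores them to 27 °C. Because cool-grown cells divide slowly, she measures fluorescence at roughly three days and once more at five to seven. After expansion, she verifies EGFP expression and compares karyotype and morphology with unmodified cells.

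**Question 3. How can she tell whether this suits snake cells?**

Support for the approach is narrow, and heat tolerance varies between species, so a pilot comes before the main run. She should infect replicate wells at 27, 30 and 37 °C using one vector batch, dose and exposure time. Every temperature needs vector-free controls both with and without polybrene, so that heat injury can be told apart from toxicity. The best condition produces the largest number of living fluorescent cells that start dividing again. If 37 °C is harmful, she can cut the exposure or settle on 30 °C. Even a successful pilot would not justify keeping the cells warm permanently.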